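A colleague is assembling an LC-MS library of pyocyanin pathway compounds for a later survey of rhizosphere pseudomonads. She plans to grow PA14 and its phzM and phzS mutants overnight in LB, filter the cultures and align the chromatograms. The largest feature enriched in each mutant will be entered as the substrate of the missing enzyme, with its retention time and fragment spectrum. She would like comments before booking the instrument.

The entry at risk is 5MPCA. It is the substrate of PhzS, but removing the enzyme need not make it pile up. For at least one P. aeruginosa strain, overnight LB supernatant contains no substantial amount, whether it comes from phzS mutants or the parent. The largest enriched feature could therefore be something else, and that error would pass into every sample searched against the library. Laboratories have had differing results with such mutants, so she should establish what hers makes.

I recommend the following changes.

1. Add E. coli constitutively expressing phzA-G, phzM and a late-frameshifted phzS as the default reference source, because its filtrate contains 5MPCA. Use the T998 frameshift first. Simply omitting the gene might work, but that has not been established.
2. Grow this producer overnight in LB at 30 °C under plasmid selection and filter it. Prepare empty-vector filtrate in the same way, so that features from the host, medium and antibiotic can be excluded.
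3. Grow the phzS mutant, its parent and the phzM mutant alongside, in the medium intended for the library. Filter early samples as well as overnight ones, since a single harvest describes only that moment.
4. Extract m/z 239.0815 from every run, instead of choosing the tallest new feature. Look for a peak present in the producer and absent from the empty-vector and phzM controls. Do not accept red colour as identification.
5. Compare any candidate in the phzS mutant with the producer's peak by retention time and fragmentation. The producer filtrate is crude and its 5MPCA concentration is unknown, so it cannot serve as a quantitative standard.

If her mutant shows a substantial matching peak, she can use it as the reference, with the phzM mutant as its control. If it does not, she should build the 5MPCA entry from the confirmed E. coli filtrate.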